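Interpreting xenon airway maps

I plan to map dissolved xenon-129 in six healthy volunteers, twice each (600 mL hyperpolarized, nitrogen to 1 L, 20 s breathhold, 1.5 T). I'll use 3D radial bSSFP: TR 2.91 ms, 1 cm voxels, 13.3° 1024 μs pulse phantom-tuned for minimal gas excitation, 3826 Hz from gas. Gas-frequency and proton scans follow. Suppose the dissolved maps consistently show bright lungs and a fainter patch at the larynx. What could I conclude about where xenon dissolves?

The main rival explanation is residual gas excitation. Dissolved signal is only about 1–2% of gas signal in lung, and roughly tenths of a percent in a large airway. A gas flip of a few hundredths of a degree could therefore rival laryngeal uptake, and phantom tuning cannot guarantee less in vivo.

However, leaked signal must also land in the right place. Gas remains 3826 Hz off resonance during readout, accumulating about three phase cycles over a plausible 0.8 ms spoke. With 1 cm voxels, radial reconstruction spreads it into a shell roughly 6 cm in radius. Leakage should therefore give haze or rings, and is unlikely to form a compact patch following the laryngeal wall. Neck susceptibility shifts of tens of hertz could alter the leakage but cannot refocus it.

A compact patch matching the larynx on proton images would thus most likely show xenon dissolving in upper-airway tissue as well as in the lungs. Reconstructing the same data at the gas frequency provides a check: true dissolved signal should blur, whereas leaked gas should sharpen into the airway lumen. The maps would not resolve the tissue layer or quantify relative uptake, since brightness also depends on coil sensitivity, relaxation and replenishment.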